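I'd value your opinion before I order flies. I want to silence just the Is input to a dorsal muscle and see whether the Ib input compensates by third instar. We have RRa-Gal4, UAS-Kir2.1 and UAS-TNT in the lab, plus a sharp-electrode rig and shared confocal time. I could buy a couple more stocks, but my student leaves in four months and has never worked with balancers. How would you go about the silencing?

I'd buy an Is-selective driver, R27E09-Gal4, and cross it to your UAS-TNT. RRa also expresses in aCC, so on muscle 1 it would silence the very Ib input you're testing. TNT reliably blocks evoked release, whereas Kir2.1 can silence incompletely. With homozygous stocks, it's one cross without balancers.

1. Order inactive UAS-TNT as your control, plus UAS-mCD8-GFP to confirm expression.
2. Cross at 25°C and count muscle 1 Ib boutons with HRP and Dlg, scoring only muscles with an Is terminal, since some lack one.
3. Record EJPs with graded stimulation to confirm the Is step is gone. Compare against the isolated Ib response in controls, not the compound EJP.

RRa spares muscle 2's Ib, but I wouldn't count on it there. One copy may barely target RP2 (the Is input) by third instar, and keeping two with TNT means balancer work. This varies between labs, so if you try the simple cross while waiting, verify silencing in each segment.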